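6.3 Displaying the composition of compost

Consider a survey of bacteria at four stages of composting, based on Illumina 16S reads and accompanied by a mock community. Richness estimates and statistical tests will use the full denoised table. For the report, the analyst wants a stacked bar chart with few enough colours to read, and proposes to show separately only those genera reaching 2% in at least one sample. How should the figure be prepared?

The proposed threshold is suitable, and the chart can be made in the ordinary way.

High abundance cutoffs cause trouble when they decide which organisms enter an analysis. Illumina 16S mocks processed with QIIME 1 uclust and ChimeraSlayer can remain several times too rich after mild filtering, which tempts analysts to raise the cutoff until the count matches. Doing so can remove true members. The better response there is to inspect the extras, change the pipeline, and judge the filter on natural samples as well.

In the compost survey, however, every estimate and test uses the full table. The 2% rule determines only which genera receive their own colour, so it cannot alter a richness value or a test result. The procedure is as follows.

1. Make a copy of the table for plotting, and sum its counts by genus. Retain reads without a genus assignment under a suitable label.
2. Divide each count by the total reads in its sample and multiply by 100. Doing this before selecting genera preserves each one's share of the whole library.
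3. Select every genus that reaches 2% in any sample. Show it in all samples, including those where it is scarcer, so that readers can follow it through the stages.
4. Pool the remainder as "Other", and confirm that each bar totals 100%.
5. Arrange the bars by composting stage, using the same colours and stacking order throughout.
6. State the display rule in the caption, and explain that the statistics were calculated from the full table.

The threshold needs no calibration against the mock or against replicate libraries, because legibility is its only purpose. Plot the compost genera at 2%, and raise that figure if the legend is still crowded.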